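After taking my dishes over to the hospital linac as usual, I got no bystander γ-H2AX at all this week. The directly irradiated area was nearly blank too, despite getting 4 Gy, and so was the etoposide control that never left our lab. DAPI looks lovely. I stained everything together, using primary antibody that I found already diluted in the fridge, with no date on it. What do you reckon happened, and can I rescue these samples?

The undated primary has most likely gone off. The blank etoposide control points to staining, and your samples are probably rescuable.

1. Keep them in PBS at 4 °C, soaking off any mounted coverslips gently.
2. Restain the etoposide control first. Permeabilise in 0.2% Triton X-100 for 10 minutes, since good DAPI doesn't prove antibody access, then reblock.
3. Add freshly diluted primary, typically 1:500, overnight at 4 °C, then fresh secondary against the correct species.
4. If foci appear, restain everything else together, including shams. Otherwise, check the microscope channel with an old positive slide, then try new antibody stocks. If only this batch stays blank, repeat with fresh fixative.

Compare rescued dishes only with each other, as restaining can shift background enough to blur a small bystander effect.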